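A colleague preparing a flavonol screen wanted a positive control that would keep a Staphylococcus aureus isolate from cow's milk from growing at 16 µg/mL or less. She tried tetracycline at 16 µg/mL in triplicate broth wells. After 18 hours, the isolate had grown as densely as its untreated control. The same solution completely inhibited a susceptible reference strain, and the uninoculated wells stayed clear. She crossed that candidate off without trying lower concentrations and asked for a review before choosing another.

Such results arise when an isolate withstands a concentration of antibiotic that stops susceptible bacteria. Tetracycline resistance is familiar in S. aureus and usually comes from efflux or protection of the ribosome. The question for this review is whether failure at 16 µg/mL is enough reason to skip the lower doses.

That inference can fail when the compound is a flavonol. Some inhibit only over a short span of concentrations, and growth reappears at two to four times the MIC. A cloudy well at a high dose then leaves lower doses an open question.

Her wells, however, contained tetracycline. At these concentrations it is dissolved and its inhibition of growth rises with dose in the ordinary way. An isolate that grows freely at 16 µg/mL will not be stopped by 4 or 8. Her decision is sound, and a downward series would add nothing to it.

She can proceed in the normal way.

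1. She should accept the run. The inhibited reference strain shows that the solution was active, the untreated wells show that the isolate grew properly, and the clear uninoculated wells show that the broth was clean.
2. She should record "no inhibition by tetracycline at 16 µg/mL after 18 hours; MIC not determined." Choosing a control does not require an exact value.
3. She should pick an antibiotic from another class, using the isolate's susceptibility record if one exists.
4. She should test it at the intended concentration with the same controls, and adopt it if it reliably prevents growth.

When she reaches the flavonols themselves, each will need twofold steps across about 8–512 µg/mL, with every well read. Reports of their behavior are inconsistent between laboratories, so those series will be her check on this isolate. None of that requires reopening the tetracycline result.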